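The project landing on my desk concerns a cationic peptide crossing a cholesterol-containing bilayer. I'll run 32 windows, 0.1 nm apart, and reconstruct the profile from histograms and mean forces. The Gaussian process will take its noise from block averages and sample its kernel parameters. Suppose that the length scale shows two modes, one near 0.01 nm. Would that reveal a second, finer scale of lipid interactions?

I'd be reading physics into a free parameter while its neighbour is held rigid. A fit denied flexibility in one place tends to invent structure in another. I remember that describing resting brain activity with too few networks probably merges distinct signals, producing connections that aren't there.

My rigid part is the noise. Residuals also contain kernel mismatch, numerical error and unmodelled correlations, which the fit can chase by shrinking its length scale. A mode at a tenth of the window spacing is a warning of exactly that. I could end up writing about lipid contacts that the fit had invented.

So I'd draw no such conclusion. Even with excellent block averages, I need to infer the noise, with one variance shared by histogram values and another by mean forces. I'll sample these with length scale and amplitude in four dispersed chains, using priors that allow noise well above sampling error. If the fine mode is compensation, it should disappear as the noise rises.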